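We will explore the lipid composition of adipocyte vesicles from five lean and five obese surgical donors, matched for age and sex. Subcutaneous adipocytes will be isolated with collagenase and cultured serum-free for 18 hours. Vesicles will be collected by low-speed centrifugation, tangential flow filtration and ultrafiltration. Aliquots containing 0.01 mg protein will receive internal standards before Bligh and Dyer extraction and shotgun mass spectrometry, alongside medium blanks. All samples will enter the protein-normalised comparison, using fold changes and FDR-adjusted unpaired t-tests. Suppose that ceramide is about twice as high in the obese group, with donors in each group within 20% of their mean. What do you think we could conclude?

With five donors per group, I first wonder whether one atypical lean sample could create the difference. The stated spread rules that out. If the lean mean is 1, lean values lie between 0.8 and 1.2 and obese values between 1.6 and 2.4. Dropping any donor barely changes the ratio, so keeping everyone is right. Even at the widest spread I get a t statistic of roughly 5, although the adjusted significance depends on the rest of the lipid panel.

Next I think about what the handling does to these cells. Crude collagenase can carry other enzymes that alter membranes, and isolation stress and serum withdrawal can stimulate ceramide production. Both groups get those treatments, but large adipocytes break more easily, and filtration can retain their debris and small lipid droplets alongside vesicles. Droplets are overwhelmingly triglyceride, so supplying enough ceramide to double the signal should leave an obvious triglyceride excess in the same spectra. I would look for that, without assuming it is there.

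Then I consider the denominator. Filters adsorb some protein and concentrate other protein, including any albumin left from digestion, and medium blanks won't capture material carried by the cells. To produce this result, however, lean preparations would consistently need twice as much protein per vesicle. Identical processing makes that less likely, and comparing ceramide with phosphatidylcholine would expose it. Bligh and Dyer extraction recovers ceramide well, and a ceramide internal standard largely corrects for recovery and ion suppression.

I would conclude that vesicle preparations from cultured subcutaneous adipocytes of these obese donors contain about twice as much ceramide per unit protein, consistently across donors. That is a credible exploratory association. A rise relative to phospholipid would support specific membrane enrichment, while greater secretion per cell, circulating levels and metabolic effects would each need their own measurements.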